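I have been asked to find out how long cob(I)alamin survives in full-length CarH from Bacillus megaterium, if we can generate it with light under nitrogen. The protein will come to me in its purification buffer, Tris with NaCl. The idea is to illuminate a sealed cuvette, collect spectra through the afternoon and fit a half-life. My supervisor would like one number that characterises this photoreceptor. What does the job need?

A quick fit would put the protein's name on a number that might depend heavily on the solution around it. Smooth curves and matching repeats would not reveal that, since every repeat would share the buffer.

I know that the isolated Thermus thermophilus CarH domain and its H132A variant lose Co(I) to Co(II) faster in Tris than in phosphate when anaerobic. For the wild type in Tris, it is all gone in about an hour at room temperature. Mine is a full-length protein from another organism, so I cannot assume either that Tris is harmless or that phosphate is better. I need to measure both.

First, I will divide one batch in the dark and exchange the halves thoroughly, one into our Tris buffer and one into phosphate. I can begin with 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, although that recipe has not been optimised.

Second, I will match pH and ionic strength, and use the same temperature, degassing and illumination. Otherwise I could not assign a difference to the buffer.

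Third, I will run replicate sealed cuvettes of each, following Co(I) at 388 nm and Co(II) at 475 nm, and compare the half-lives.

A reproducible gap would tell me that the buffer matters, without telling me the chemistry behind it. In that case I will work in whichever gives slower decay. If the half-lives agree, I will inspect the seals and the degassing, because oxygen could hide a gap. If they still agree, I will keep Tris, remembering that both buffers might be shortening the lifetime.

My supervisor will get the half-life together with its buffer, concentration, pH and temperature. I will request enough protein for both halves today.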